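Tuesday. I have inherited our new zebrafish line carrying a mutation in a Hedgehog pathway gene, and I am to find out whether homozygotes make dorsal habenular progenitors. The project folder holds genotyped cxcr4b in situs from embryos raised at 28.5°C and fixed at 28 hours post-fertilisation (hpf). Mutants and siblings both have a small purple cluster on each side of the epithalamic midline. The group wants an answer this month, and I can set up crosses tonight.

Paired cxcr4b clusters at this age are mostly pineal projection neurons. Even a normal embryo has at most a few habenular cells expressing it, on the left, so a mutant without progenitors could give exactly these pictures. For now I can only write "epithalamic expression preserved, probably pineal; habenular progenitors undetermined."

What I need most is a collection at about 36 hpf. I will do fluorescent cxcr4b with HuC/D and DAPI, take dorsal confocal sections, trace the pineal by anatomy, and score each flanking habenula on its own. HuC/D labels both structures, so it cannot decide identity for me. The timing is only thinly documented, so essentially all stage-matched siblings must be positive before I trust a blank mutant.

I will keep half the clutch until 48 hpf for brn3a, leaving the tectum out of the score. Retinal cxcr4b and tectal brn3a will show whether the stains worked.

If both habenular markers are gone, I will favour an early progenitor defect, with specification, delay and death still to untangle. If only brn3a drops, I will look at later steps.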